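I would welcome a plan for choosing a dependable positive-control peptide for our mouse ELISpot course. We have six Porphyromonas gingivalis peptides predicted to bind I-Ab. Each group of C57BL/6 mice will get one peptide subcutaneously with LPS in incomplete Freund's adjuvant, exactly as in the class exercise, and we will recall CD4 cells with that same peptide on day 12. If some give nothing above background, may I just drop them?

Most people would rank the peptides by spot count and drop the blanks, and that is right here. Blanks can mislead when mice are primed subcutaneously with whole P. gingivalis and the result is read as a verdict on natural presentation, a concern drawn from one missed epitope with no priming control. Your mice receive a single peptide in adjuvant. There is no crowd of bacterial epitopes to divide the response and no reliance on bacteria to prime it, and you are measuring precisely the response that your students will need.

Immunize as planned, with your normal adjuvant-only group. On day 12, isolate CD4 cells from the draining nodes and spleen, and combine 5 × 10^5 with 3 × 10^5 irradiated naive splenocytes in 200 µl. Add the matching peptide at 25 µg/ml, with the usual medium and ConA wells alongside, and develop after 46 hours. Subtract background, drop the nonresponding peptides, and give the class the one with the strongest consistent response across mice.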